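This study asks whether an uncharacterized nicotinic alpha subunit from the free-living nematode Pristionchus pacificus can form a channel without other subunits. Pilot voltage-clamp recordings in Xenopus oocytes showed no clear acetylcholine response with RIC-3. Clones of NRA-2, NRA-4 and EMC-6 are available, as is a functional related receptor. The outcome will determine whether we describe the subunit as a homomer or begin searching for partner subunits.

Design. The reference arm will receive subunit plus RIC-3. Three test arms will each receive one additional helper. An all-helper arm cannot settle the question, because individually effective helpers may silence a receptor when combined. Injections will contain 12.5 ng of each cRNA in 50 nL, with totals matched using unrelated cRNA.

Outcome. We will measure peak current at 100 µM acetylcholine in 12 to 15 oocytes per arm, continuing through at least day three. Healthy nonresponding cells will be included. A batch will count only if the related receptor responds.

Comparisons. Each arm will be compared with the reference within batch and day. The leading arm must replicate in an independent batch, as prior evidence for ranking these helpers is thin. Combinations, including NRA-2 with NRA-4, will be built stepwise and adopted only if they exceed the best single addition. Pairs will also be tested if every single addition fails.

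Interpretation. Reproducible current in any arm will support homomer formation, even if a larger mixture is silent. Uniformly negative results will be reported as inconclusive.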